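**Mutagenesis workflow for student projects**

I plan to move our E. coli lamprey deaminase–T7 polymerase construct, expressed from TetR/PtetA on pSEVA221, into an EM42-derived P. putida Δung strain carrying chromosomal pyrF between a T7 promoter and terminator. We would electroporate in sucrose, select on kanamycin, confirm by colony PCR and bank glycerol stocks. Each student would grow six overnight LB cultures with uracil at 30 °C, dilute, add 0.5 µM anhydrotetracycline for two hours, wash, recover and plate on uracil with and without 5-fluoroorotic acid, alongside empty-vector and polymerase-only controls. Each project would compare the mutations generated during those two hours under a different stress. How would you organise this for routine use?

A colony on 5-fluoroorotic acid usually tells you that pyrF was inactivated, but it does not tell you when. Your projects need most of those events to fall within two hours, although the mutator and its target will have been together since electroporation.

That makes repression the main concern. TetR/PtetA may be tight in E. coli without being tight in P. putida, where repressor production and promoter activity can differ, although reports are mixed and some Tet designs regulate well in this species. A little deaminase–polymerase fusion could edit pyrF throughout colony growth, banking and overnight culture, especially without Ung to remove the lesions. Uracil supplementation lets those mutants persist. Students could therefore get plenty of resistant colonies even if induction did nothing, and six cultures from one stock could share the same inherited mutations. Sequencing would show the expected deaminase signature either way.

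The empty-vector and polymerase-only controls cover spontaneous resistance and the effects of T7 transcription, but neither contains the deaminase, so neither reveals this leak. Other risks look manageable. Sucrose electroporation and kanamycin selection of pSEVA221 suit this host, recovery with several divisions allows residual PyrF to dilute out, and the nonselective plates account for killing by each stress.

I think mutation before induction is a substantial risk, though its size needs measuring, so I would take two precautions. First, qualify the strain before handing it out by plating several fresh transformants just before induction and after matched induced and uninduced incubations. Bank only clones with low starting resistance and a large induced increase, roughly tenfold or more. If none passes, the construct needs tighter control before it can support these projects. Second, keep the starting sample and an uninduced split under the same stress in every student experiment, so that inherited mutants and their selective survival are not credited to the two-hour pulse.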